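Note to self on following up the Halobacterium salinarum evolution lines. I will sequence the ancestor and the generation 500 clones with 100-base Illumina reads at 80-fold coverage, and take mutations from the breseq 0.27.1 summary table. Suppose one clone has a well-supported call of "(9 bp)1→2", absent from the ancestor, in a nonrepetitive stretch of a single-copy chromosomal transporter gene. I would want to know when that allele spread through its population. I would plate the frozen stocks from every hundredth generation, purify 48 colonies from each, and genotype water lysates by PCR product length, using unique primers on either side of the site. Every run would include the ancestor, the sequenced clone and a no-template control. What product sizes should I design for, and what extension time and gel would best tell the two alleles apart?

Taken literally, the call means a product nine bases longer than the ancestor's, which suggests a short amplicon, a brief extension and a high-resolution gel. Sequencing error is unlikely with good support at 80-fold coverage, and unique sequence makes mismapping unlikely too. Halobacterium bursts in water, so lysates should amplify, and colony purification should resolve most mixtures among its many chromosome copies.

But are those nine bases the whole insertion? This organism carries many active insertion sequences, a major source of its mutations, and several duplicate about eight to ten bases of their target on landing. A nonrepetitive gene is a perfectly good target. To name such an event, breseq must connect two junctions to a suitably annotated repeat in the reference, since 100-base reads cannot cross the element. I have not established that it can do so with my reference, and unresolved junctions are listed outside the mutation table. Reads running through both copies into both flanks would prove a simple duplication, but I would have seen only the summary.

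If an element sits between the copies, the mutant product is roughly 0.5 to 2 kb longer. With a brief extension, carriers could give blank lanes while ancestral colonies amplified well. Discarding those blanks would make a spreading allele look rare or late. The sequenced clone would warn me by failing too, but only after I had built the wrong assay.

I cannot be sure which structure I have, and allowing for both costs little. I will design a 150 bp ancestral product, allow for a mutant product of up to about 2.2 kb, and extend for three minutes with a polymerase suited to GC-rich DNA. Before plating any stocks, I will run the ancestor and sequenced clone on 1.5% agarose and Sanger sequence the clone's product. A large insertion means keeping those conditions for the screen. Only if the product proves to be 159 bp will I move to a 15-second extension and 10% polyacrylamide.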